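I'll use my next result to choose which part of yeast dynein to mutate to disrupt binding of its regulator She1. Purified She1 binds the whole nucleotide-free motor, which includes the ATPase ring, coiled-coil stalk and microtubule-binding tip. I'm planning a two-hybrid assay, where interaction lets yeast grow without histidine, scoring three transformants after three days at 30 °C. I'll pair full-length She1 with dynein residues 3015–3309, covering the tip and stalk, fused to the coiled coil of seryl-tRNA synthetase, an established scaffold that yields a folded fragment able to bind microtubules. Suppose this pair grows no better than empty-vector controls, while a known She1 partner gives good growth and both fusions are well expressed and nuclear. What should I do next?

The tempting reading is that She1 ignores the tip and stalk, which would send us to mutate the ring. That only follows if our fragment presents the same surface as the motor that She1 bound.

The two-hybrid tags could destabilise or mislocalise the proteins, but both fusions are expressed and nuclear, and growth with the known partner shows that tagged She1 and the reporter work. She1 also binds microtubules, which might keep it from the promoter, but that should have spoiled the positive control too. Truncation could misfold the dynein piece, although this scaffold is established to give a folded fragment.

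However, the synthetase coiled coil also fixes how the two stalk helices line up. Dynein normally slides those helices by about one helical turn to couple the ring's nucleotide state to the shape of the tip. The nucleotide-free motor favours the alpha register, with high microtubule affinity, whereas the ATP-bound motor favours the weakly binding beta register. A rigid fusion holds whichever register its junction dictates, and we have not established which ours is. Being able to bind microtubules does not settle this, because both states bind to some degree.

Our evidence for She1 binding comes from the nucleotide-free motor. If She1 prefers that conformation and our fusion holds the other, we could have every contact residue present and still see no growth, with all the controls behaving perfectly. We cannot tell yet whether that has happened, but it is a substantial risk, and ring mutations would then be aimed at the wrong domain.

Our next step should be to repeat the assay with a matched pair of fusions whose junctions lock the stalk in the high- and low-affinity registers, confirming their states by microtubule pelleting. Growth with the high-affinity version would direct our mutations to the tip and adjoining stalk. The ring becomes the better candidate only if both fail, so we should hold off choosing residues until then.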